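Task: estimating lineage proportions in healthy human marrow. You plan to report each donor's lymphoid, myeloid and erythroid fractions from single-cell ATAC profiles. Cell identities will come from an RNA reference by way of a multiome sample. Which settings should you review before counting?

**Risk:** Wrong labels can distort the fractions. In this tissue, the default peak input misclassifies broad types more often than gene activity, in both Seurat bridge integration and partial least squares.

**Cause:** Noise in sparse peaks is suspected, though inadequate tuning or bridge size remains possible.

**Action:** Keep the multiome bridge. Pool fragments by gene, usually including 2 kb upstream, using identical definitions and normalization for bridge and query. Recompute the bridge's ATAC reduction from these scores, project the query, and transfer labels. Calculate donor fractions from those labels.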